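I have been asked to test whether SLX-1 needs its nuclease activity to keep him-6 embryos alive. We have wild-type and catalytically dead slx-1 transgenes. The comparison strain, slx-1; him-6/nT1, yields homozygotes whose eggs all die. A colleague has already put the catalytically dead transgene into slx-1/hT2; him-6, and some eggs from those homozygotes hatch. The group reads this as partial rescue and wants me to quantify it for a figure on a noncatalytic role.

The control came through nT1, while the transgenic animals came through hT2. That alone could produce the apparent rescue. With no transgene at all, I should expect about 15–20% hatching from hT2-derived doubles and none from nT1-derived ones, although neither kind of mother still carries a balancer.

I therefore need three matched strains, all slx-1/hT2; him-6, carrying no transgene, the wild-type copy or the dead copy. I will outcross at least four times and freeze them early. From each, I will take first-generation L4s lacking the balancer's GFP and calculate hatched eggs over total eggs.

Rescue means exceeding the transgene-free hT2 value. Full rescue should approach him-6 alone, around 43%. If the dead copy stays at baseline while the wild-type copy rescues, we have no evidence for a noncatalytic role.

The balancer effect has no known cause, and background differences remain possible. I will check my baseline with a second allele and by growing an unbalanced, genotyped line. The old zero gets reported separately, with nT1 named.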